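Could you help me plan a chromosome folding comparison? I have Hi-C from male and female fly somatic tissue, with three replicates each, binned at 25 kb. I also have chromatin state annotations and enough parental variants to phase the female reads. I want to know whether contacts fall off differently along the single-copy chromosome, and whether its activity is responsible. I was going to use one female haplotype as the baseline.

Your female haplotype folded while paired, so it is an unreliable baseline. Discarding inter-homolog reads steepens contact decay, whereas actually removing the partner makes decay shallower in simulations, even with chromatin states fixed. The lone fibre is probably more flexible. Your comparison could therefore credit activity with an effect of lost pairing.

Start by measuring the shift.

1. Downsample raw cis counts to equal coverage per region. Balance each chromosome separately, excluding the first two diagonals. This controls only depth.
2. Take the median signal P at each separation s and fit log P = a + b log s. Start with 50–375 kb and check linearity.
3. Compare the single-copy slope difference with variation among paired regions and with the same chromosome in females. Confirm it across replicates and normalizations, avoiding rearranged or aneuploid material. Expect a male X slope roughly 0.1 less negative than the autosomes.

Then build the pairing control, on which your interpretation depends.

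4. Model self-avoiding, semiflexible copolymers with 10 kb beads labelled by state. Begin with 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and 0.009 bp/nm³ density.
5. Start paired homologs together, tethering about 100% of active, 75% of Polycomb and 50% of other beads, unless you have your own estimates.
6. Start unpaired copies apart without tethers, changing nothing else. Rerun the dynamics so that they refold.
7. Sample a few hundred trajectories, count contacts within 160 nm, and fit slopes as above. The unpaired slope minus the paired slope estimates the pairing contribution.
8. Stratify simulated and measured curves by state. Active chromatin decays more slowly even when paired, so a shift that includes inactive chromatin is consistent with lost pairing.

Treat the attribution as provisional, because it comes from one whole-chromosome model in which flexibility was inferred. Both causes probably contribute.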